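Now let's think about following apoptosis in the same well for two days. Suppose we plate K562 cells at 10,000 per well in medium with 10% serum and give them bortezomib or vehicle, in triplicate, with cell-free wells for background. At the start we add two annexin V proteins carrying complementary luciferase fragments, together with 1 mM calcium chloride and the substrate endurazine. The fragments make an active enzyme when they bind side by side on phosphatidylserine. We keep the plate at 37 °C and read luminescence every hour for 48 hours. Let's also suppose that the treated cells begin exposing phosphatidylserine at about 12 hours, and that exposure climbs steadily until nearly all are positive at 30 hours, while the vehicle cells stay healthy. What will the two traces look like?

I expect light to follow the amount of exposed phosphatidylserine, since the annexins bind quickly compared with an 18-hour rise and the added calcium supports binding.

Could the substrate supply distort that? Endurazine needs esterase cleavage, so I wonder whether these cells release enough. However, serum also supplies esterase activity, and slow release is what sustains this substrate over days. To hide the rise, supply would have to fall about as fast as active luciferase accumulates. That seems unlikely with 10,000 cells in 10% serum, although some early settling and late fading are plausible.

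I also consider growth in the vehicle wells. K562 cells could roughly quadruple in 48 hours, but a few percent dying in that population still gives much less signal than nearly all the treated cells turning positive.

So I expect both traces to start low and overlap for about 12 hours. The bortezomib trace will then climb steadily to a plateau around 30 hours, well above vehicle, and stay high or sag gradually towards 48 hours. Secondary necrosis won't abolish it, because dead cells still bind annexin and this luciferase needs no ATP. The vehicle trace will stay low, perhaps drifting slightly upward.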